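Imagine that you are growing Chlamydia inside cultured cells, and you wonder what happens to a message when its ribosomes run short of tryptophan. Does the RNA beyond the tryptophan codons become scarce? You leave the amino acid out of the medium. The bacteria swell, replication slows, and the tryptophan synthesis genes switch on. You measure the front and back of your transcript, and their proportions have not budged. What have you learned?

You have learned only that this medium produced no detectable polarity, our word for that downstream loss. Every sign I just described can appear while ytgCR, a gene capable of polarity, shows none.

Why? We think a modest shortage releases the repressor, whereas polarity requires charged tRNA to run very low, and the host still has some tryptophan to offer. That is an inference, and the evidence comes from just one gene.

So you test it by pushing harder. Add 120 micromolar indolmycin to the tryptophan-free medium to block charging. Keep a fed culture and a tryptophan-free culture with solvent alone. Confirm separately with titrated interferon-gamma, which makes the host destroy its own supply. For each, subtract the back amplicon's Ct from the front amplicon's Ct and raise two to that power. A decrease against controls means polarity.

Now, here is the part to write down. Your positive control must itself be a polarity response. Show that ytgD drops relative to ytgA, beyond the gap in fed cells, before you interpret an unchanged target.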